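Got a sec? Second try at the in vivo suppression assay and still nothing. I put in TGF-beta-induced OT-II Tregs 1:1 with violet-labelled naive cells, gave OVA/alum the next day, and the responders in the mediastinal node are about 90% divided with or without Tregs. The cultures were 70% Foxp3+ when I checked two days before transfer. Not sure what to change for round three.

My best bet is that the stimulus is too strong for the Tregs you have on board. A standard OVA/alum dose drives nearly every OT-II cell in the mediastinal node into division, and percent divided can stay at 90% even when Tregs have cut expansion severalfold. Before repeating anything, compare responder numbers and generation profiles in your existing files. Fewer cells or fewer late divisions would mean you already have some suppression.

The next suspect is the Tregs themselves. TGF-beta-induced cells lose Foxp3 readily, especially with adjuvant, and 70% two days earlier could be much less at injection. The Foxp3-negative remainder are activated OT-II cells that can help your responders. Staining the Treg donors at harvest should separate the possibilities: plenty of Foxp3+ cells points to dose or readout, mostly negative cells to instability or contaminant outgrowth, and hardly any cells to poor survival or homing. Give them their own congenic marker, because unlabelled Tregs in the responder gate look fully divided and could hide suppression altogether.

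For round three, I'd try 1, 10 and 100 micrograms of OVA with constant alum, each with and without Tregs, using three mice per group and an unimmunized control. Transfer about 250,000 responders and a million Tregs, then harvest three days after immunization with counting beads. Take the spleen too, because Tregs may hold divided responders in the node while control cells leave, masking suppression. If mice are tight, titrate with responders alone first and pick a dose that leaves a clear undivided peak.

Check Foxp3 on transfer day and aim for 90%, sorting on a reporter if you have one. Starting from sorted naive cells with about 5 ng/ml TGF-beta and 100 U/ml IL-2 helps purity, and vitamin C during induction improves stability. Put some leftover cells into an in vitro suppression assay so you know the batch worked.

If that still gives nothing, compare counts and dye profiles at both sites on days three, four and five at one dose, since day three can be too early. Then try low-dose OVA without alum. Suppression there would suggest the adjuvant is overriding otherwise functional Tregs.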